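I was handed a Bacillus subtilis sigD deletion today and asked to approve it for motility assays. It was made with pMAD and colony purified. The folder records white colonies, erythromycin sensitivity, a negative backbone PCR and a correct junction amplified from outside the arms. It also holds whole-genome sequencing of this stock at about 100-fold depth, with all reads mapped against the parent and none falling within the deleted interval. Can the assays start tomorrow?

A junction sequence describes only one place in the chromosome. During pMAD construction, a B. subtilis clone can pick up the target gene somewhere else, and neither the junction nor vector loss would reveal it. If those were my only records, I would want a PCR with both primers inside the deleted segment before trusting any swimming phenotype.

Here, though, I also have reads from the entire genome. Would they expose a relocated sigD? Yes, because reads from that copy would align to sigD in the parental reference, wherever the copy actually sat. At about 100-fold depth, it would cover the interval many times over. The interval is empty, and the DNA came from the stock we will use. There is no displaced copy, so an internal PCR would only repeat an answer I already have.

The native locus is right and the plasmid is gone. I am approving the strain, and I will streak it beside its parent this afternoon so that we can inoculate soft agar tomorrow.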